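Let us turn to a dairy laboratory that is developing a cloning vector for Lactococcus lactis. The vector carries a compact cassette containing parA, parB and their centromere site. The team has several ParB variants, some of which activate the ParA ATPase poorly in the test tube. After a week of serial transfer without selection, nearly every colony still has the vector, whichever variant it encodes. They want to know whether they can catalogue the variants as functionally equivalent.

Notice that the genes sit beside their own centromere. That layout can conceal weak proteins, even under a constitutive promoter. So also supply each operon from a separate low-copy plasmid to a centromere-only test plasmid with no killing system. Adjust expression until wild type is fully stable, select only for the supplier, and compare loss per generation. In mini-F, slight differences can become several hundredfold. For Lactococcus that remains to be verified, so run and report both layouts. The original shows what the cassette tolerates, while the separated one ranks alleles under sensitized conditions.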